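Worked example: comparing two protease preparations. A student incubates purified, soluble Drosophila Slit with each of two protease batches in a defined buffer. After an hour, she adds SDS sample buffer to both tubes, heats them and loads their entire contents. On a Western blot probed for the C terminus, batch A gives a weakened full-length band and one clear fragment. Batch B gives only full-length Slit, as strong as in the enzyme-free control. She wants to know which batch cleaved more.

Batch A cleaved more, and ordinary densitometry will estimate its extent.

A missing C-terminal band is ambiguous when Slit comes from tissue, because fragments may be discarded with the medium or insoluble pellet. Results in fly embryos differ between labs for unknown reasons: the fragment can be clear near 80 kDa without collagenase, or rarely visible until collagenase reveals it near 40 kDa. Anyone using embryos should check both sizes and the N-terminal fragment in their own extracts, then examine medium and pellet and test for matrix retention.

Here the protein was purified and each whole reaction was loaded. There is no matrix or discarded fraction in which a fragment could hide.

Choose an unsaturated exposure, confirm that both sizes transfer comparably, and subtract local background. For each lane, calculate:

Cleaved fraction = fragment signal / (fragment signal + full-length signal).

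Repeat with independent reactions. Report the fraction for batch A, and state that batch B gave no detectable cleavage under these conditions, in agreement with its undiminished full-length band.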